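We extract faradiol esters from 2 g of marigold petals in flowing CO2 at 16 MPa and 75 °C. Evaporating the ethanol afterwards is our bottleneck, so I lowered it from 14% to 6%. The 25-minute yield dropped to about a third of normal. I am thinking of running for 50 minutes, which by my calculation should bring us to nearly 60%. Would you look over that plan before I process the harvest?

Your calculation assumes both fluids eventually remove the same amount. With 6% ethanol, the yield may level off much lower. In that case doubling the time multiplies it by roughly 1.1, leaving you below 40%. Weaker fluids can also go on extracting and nearly catch up. Reports are mixed, so test your petals first.

Collect fractions at 5, 10, 15, 25, 35 and 50 minutes at both ethanol levels, and quantify them against standards. Plot cumulative milligrams per gram against F = flow × time / petal mass. Fit Y = A × (1 − exp(−kF)) twice, so that each fluid gets its own ceiling A and rate constant k.

Now multiply your one-third by Y(50 minutes)/Y(25 minutes), taking both values from the 6% run. The 14% curve cannot supply that factor.

If the 6% curve is flat, treat its residue with 14% to see whether esters remain. Then explore temperature and pressure jointly with ethanol, since cooler or higher-pressure operation may soften the loss more than extra time does.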